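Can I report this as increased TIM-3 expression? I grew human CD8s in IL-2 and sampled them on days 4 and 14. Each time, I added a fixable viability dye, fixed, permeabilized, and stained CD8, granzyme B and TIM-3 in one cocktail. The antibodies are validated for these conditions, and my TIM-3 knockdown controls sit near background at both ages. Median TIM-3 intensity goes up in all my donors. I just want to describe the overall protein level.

Your TIM-3 antibody went in after permeabilization, so it could reach protein both on and inside the cells. Trouble with this time course arises when people stain intact cells: older effectors can keep much of their TIM-3 internally, making an overall gain look like a loss. Your protocol already counts that pool, and your knockdown controls address nonspecific binding.

Go ahead with the ordinary analysis. Subtract each sample's matched background, divide day 14 by day 4 within each donor, and report an increase in total TIM-3. State the staining order in your legend.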